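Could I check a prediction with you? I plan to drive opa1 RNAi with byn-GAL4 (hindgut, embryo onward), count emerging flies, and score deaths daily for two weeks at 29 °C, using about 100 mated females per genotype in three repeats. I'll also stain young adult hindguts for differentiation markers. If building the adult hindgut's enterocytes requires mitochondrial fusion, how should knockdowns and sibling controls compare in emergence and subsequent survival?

Since byn-GAL4 is already active in embryos, I wonder whether faulty early patterning could masquerade as failed adult differentiation. That would need Opa1 to fall very quickly, though, and maternal protein plus the lag in RNAi should carry the gut through patterning. A badly malformed hindgut would also kill larvae, which your emergence counts would reveal. The adult enterocytes are largely made afresh during metamorphosis, when knockdown is well established, and pupae don't feed, so they should tolerate a poor replacement. I'd therefore expect roughly normal emergence, with weak differentiation markers, followed by steep mortality, probably within days, as water and salt balance fail. Most sibling controls should survive the fortnight.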